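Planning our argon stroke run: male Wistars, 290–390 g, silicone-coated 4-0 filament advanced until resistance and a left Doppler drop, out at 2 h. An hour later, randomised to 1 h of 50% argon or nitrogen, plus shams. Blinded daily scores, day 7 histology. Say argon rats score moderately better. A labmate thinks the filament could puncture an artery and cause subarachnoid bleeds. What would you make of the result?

For the rat, the main danger of puncture comes as the filament meets resistance, with a smaller risk of injury at withdrawal. A perforation can also lower the Doppler signal, so that drop alone does not exclude bleeding. Silicone coating reduces the risk, although an occasional bleed remains plausible.

The animal then experiences two hours of ischaemia and an hour of reperfusion before its gas is assigned. Any puncture has therefore already happened and cannot depend on allocation. To mimic a benefit, bleeds would have to fall disproportionately among nitrogen rats by chance. One or two could matter in small groups, but severe bleeds often reveal themselves through poor Doppler recovery or early death. Their expected effect is added scatter and attrition. Differences in filament fit across 290–390 g likewise precede randomisation and favour neither group.

During treatment, the core is largely lost, while bordering neurons remain stressed but salvageable. Argon reaches them within minutes and washes out quickly afterwards. With oxygen matched between groups, better scores days later would reflect an altered course of injury, since no gas remains to affect behaviour.

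The result would reasonably indicate a moderate functional benefit from argon, with day 7 histology showing whether tissue preservation accompanies it. Perforation is an unlikely explanation. The run can proceed, with reperfusion confirmed before randomisation, brains inspected for basal blood, including after early deaths, and bleeds reported by group under a preset exclusion rule.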